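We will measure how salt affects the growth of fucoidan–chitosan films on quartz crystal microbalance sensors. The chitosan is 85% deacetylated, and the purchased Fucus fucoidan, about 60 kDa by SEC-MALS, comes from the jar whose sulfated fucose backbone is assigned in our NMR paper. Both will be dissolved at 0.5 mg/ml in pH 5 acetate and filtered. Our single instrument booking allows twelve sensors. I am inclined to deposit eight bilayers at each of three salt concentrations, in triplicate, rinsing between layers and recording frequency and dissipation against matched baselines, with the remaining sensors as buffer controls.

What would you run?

For a salt effect to appear, the two polymers must carry opposite charges, build a film and give a signal that can be separated from that of the liquid. With a purchased fucoidan, my first doubt would normally be whether the jar holds what the label says. Here the NMR assignment and size measurement describe the material actually being used, so further characterisation would add little. Its sulfates will be charged at pH 5, and chitosan at 85% deacetylation should be both soluble and well protonated.

Salt changes the density and viscosity of the solution, which shifts frequency and dissipation even without adsorption. The matched baselines address that, and the three spare sensors provide a buffer control for each concentration. Patchy coverage could make the first layers irregular, but eight bilayers should be enough to see growth beyond the influence of the bare surface.

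There is some risk that the films will become soft and swollen at higher salt, so that a larger frequency shift partly reflects trapped water. You are already recording dissipation, which will show when a rigid-film conversion is unsafe, and hydrated film growth is a legitimate result in itself. High salt might also weaken pairing enough for one polymer to strip the other. That would be visible in the traces after each addition and rinse, and would be part of the answer you are seeking.

A fourth salt concentration would describe the trend more finely, but only at the expense of controls or replication. With a single booking, I think being able to recognise a misbehaving sensor is worth more.

I would run what you propose: eight bilayers at three salt concentrations in triplicate, with one buffer control at each.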